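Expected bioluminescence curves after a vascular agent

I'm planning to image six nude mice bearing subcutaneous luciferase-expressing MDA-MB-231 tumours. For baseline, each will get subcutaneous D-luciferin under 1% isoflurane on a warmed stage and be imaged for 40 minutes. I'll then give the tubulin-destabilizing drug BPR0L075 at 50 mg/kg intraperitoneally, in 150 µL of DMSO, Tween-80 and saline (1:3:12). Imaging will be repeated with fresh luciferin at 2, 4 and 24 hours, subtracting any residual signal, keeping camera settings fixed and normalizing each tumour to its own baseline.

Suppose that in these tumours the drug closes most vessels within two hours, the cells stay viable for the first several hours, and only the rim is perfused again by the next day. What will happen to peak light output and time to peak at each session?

Light output depends on blood delivering luciferin and oxygen, so closing the vessels should give a dimmer, later peak even while the cells are alive.

The vehicle could complicate this if it changed perfusion comparably. Each mouse receives about 9 µL of DMSO and 28 µL of Tween-80, which might cause transient irritation or a blood pressure change. However, any such effect should be modest by two hours beside the closure of most tumour vessels, and it would not reverse the pattern.

At baseline, expect a strong peak at roughly 10 to 20 minutes. At 2 hours, the peak should fall steeply, perhaps by 70 to 90% or more as a rough estimate, and arrive later. At 4 hours it should be similarly low or lower, possibly still rising at 40 minutes. These early losses reflect failed delivery. At 24 hours, the reperfused rim should restore some light and bring the peak earlier again, while the core stays dark.

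The expected pattern holds: a deep, delayed signal trough followed by partial recovery.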